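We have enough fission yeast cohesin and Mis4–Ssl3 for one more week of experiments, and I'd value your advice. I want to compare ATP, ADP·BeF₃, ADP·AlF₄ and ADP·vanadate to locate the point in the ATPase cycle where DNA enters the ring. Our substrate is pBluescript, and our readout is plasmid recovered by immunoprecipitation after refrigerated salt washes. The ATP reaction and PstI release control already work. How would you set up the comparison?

Build it around retention after prolonged warming. An analog can trap DNA between Mis4 and Psm3 before ring entry. This intermediate holds circles through refrigerated washes and releases them with PstI, so your current readout could make hydrolysis look unnecessary.

1. Include a no-nucleotide reaction. Stop everything in cold 750 mM NaCl, leaving out nucleotides and analogs thereafter.
2. Capture at 4°C, then give one 750 mM and three 500 mM cold washes.
3. Put half of each sample in 500 mM NaCl at 32°C for 60 minutes, with the remainder on ice. This is the decisive step, because the intermediate comes apart while hydrolysis-loaded cohesin stays. Don't assume a few minutes will do.
4. Keep the supernatants, wash with cold high salt, rinse with 100 mM NaCl and elute.
5. Calculate loading as warm recovery divided by half the input, and compare with background. Report cold recovery separately, and apply PstI to the warm survivors.

Analogs differ, so check the timing for each. Vanadate does not produce the same head engagement and may never form this intermediate.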